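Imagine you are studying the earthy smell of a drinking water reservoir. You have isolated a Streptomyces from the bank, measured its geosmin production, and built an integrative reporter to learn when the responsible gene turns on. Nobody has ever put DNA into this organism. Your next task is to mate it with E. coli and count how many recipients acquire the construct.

Most of you would reach for soy flour mannitol agar, as the manuals suggest. But your organism could thrive on it and never give you one exconjugant, while the same mixture on casein starch agar might give dozens. We don't know why, or how many isolates behave this way. So pour both on day one, add 10 mM magnesium chloride to each, and divide your mixtures between them. Make that comparison before you optimize anything else.

Next, question the donor. We use ET12567/pUZ8002 to evade restriction of methylated DNA, yet your isolate may have no such barrier. Run S17-1 beside it, because the reward can be more than tenfold.

Mate for 14 to 20 hours at 30 degrees, overlay with nalidixic acid and your selective antibiotic, and allow ten days at the least. What if a late colony looks like a shiny drop of cream? Keep it. Magnesium and calcium can temporarily stop exconjugants from sporulating. Restreak it under selection without those supplements, and use PCR to show both junctions present and the empty attachment site lost.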